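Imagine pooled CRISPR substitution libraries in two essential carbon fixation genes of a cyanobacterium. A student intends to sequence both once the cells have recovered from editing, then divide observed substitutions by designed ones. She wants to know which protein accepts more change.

Her cells will barely have competed. Assuming constant relative growth, an edit's expected count after g generations is its starting count times 2^(sg), with s negative for harmful edits. Small g leaves declining edits visible, raising apparent tolerance, potentially unequally between genes. Such losses occur in E. coli, so she should check their timing here with intermediate samples.

Later scoring is workable, though not demonstrably more accurate, and may discard viable slow growers. She should keep the recovery sample, passage both libraries about 15 generations, and compare detected fractions there.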